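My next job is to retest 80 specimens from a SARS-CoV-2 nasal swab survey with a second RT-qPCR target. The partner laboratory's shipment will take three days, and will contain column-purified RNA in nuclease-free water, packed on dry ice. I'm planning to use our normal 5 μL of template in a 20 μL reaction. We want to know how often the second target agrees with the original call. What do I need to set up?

Nasal specimens and a three-day journey make me think about what is in the tubes. That matters when raw nasal material sits at room temperature, with its RNases and possibly live virus, or when transport medium goes directly into a reaction. For that kind of collection I would put proteinase K in water into the tubes beforehand, process within three days and heat before opening.

But I'm receiving purified RNA, frozen. Extraction has already disrupted the virus and removed the nasal proteins and collection medium. Whether raw samples keep because the protease destroys RNases, or because virions and dilution protect the RNA, has no bearing on clean eluates on dry ice. There is nothing here to digest or inactivate, and nuclease-free water brings no inhibitory medium into the mix. Our ordinary procedure fits.

1. I'll match the tubes to the manifest on arrival and move them to the −80°C freezer.

2. I'll lay out one plate with the 80 specimens and our usual positive and no-template controls, keeping the original calls out of view.

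3. On the day of the run, I'll thaw the RNA on ice, mix it gently and spin it down.

4. In the clean area, I'll prepare master mix with the second target's primers and probe and dispense 15 μL per well.

5. At the template bench, I'll add 5 μL of each RNA or control, seal and spin the plate, and start the assay's standard program.

6. I'll read the controls and call each specimen by our established criteria.

7. I'll tabulate the new calls against the old, reporting agreement separately for the original positives and negatives.

All I need to order is the usual master mix and the second assay's reagents. I'll book the cycler for the morning after delivery and run the RNA as supplied, at 5 μL per reaction.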